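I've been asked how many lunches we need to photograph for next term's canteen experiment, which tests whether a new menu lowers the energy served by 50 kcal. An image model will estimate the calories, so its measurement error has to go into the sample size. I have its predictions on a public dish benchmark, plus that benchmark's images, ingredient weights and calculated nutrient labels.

The usual move is to take the residual standard deviation straight from the benchmark, but that counts the benchmark's recording mistakes as model noise. If k of n labels are too high by E, the variance grows from s² to about s² + kE²/n. Supposing s were 100 kcal, one 10,000 kcal slip among 500 dishes would make it look like 460. Sample size scales with total variance, so I could end up requesting several times too many lunches.

The prediction file stays shut until I've been through the labels.

First, I'll list quartiles, SDs and extremes for mass and each nutrient in every split. A long tail is fine, but a lunch weighing several kilograms is suspect.

Second, I'll hold each ingredient against its ordinary portion and see whether the weights sum to the stated mass. An absurd oil entry could be inflating calories behind a normal total.

Third, I'll look at the flagged dishes' images. I'll alter a weight only with independent support, such as an unmistakable decimal slip, then rebuild mass and all nutrients. Big genuine servings remain, unfixable records come out of the corrected copy, and each decision goes in a log.

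Fourth, I'll score the same predictions twice. Taking d as predicted minus reference, I need MAE = mean(|d|), percentage error = 100 × MAE / that version's reference mean, and limits of mean(d) ± 1.96 × SD(d). I'll check the Bland–Altman plots for lone points still driving the spread. Those deserve inspection, but being hard to predict is no ground for removal.

Only then can I size the experiment. For independent lunches, 80% power and two-sided 5% significance, each arm needs about 16V/50², where V is true between-lunch variance plus corrected residual variance. That assumes additive, independent measurement error that carries over to our canteen, which some weighed lunches would help check.

My memo will show both evaluations and the numbers changed or excluded, and recommend the sample size from the corrected one. If the labels prove clean, one calculation will do.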